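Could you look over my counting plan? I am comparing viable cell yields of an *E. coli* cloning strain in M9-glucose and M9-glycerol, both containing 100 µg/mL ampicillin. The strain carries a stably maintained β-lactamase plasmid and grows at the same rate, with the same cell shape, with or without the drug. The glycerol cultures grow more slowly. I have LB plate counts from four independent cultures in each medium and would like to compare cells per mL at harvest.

Use your plate counts. Rich agar can undercount cells from minimal medium when a β-lactam has damaged their walls, especially in fast cultures, and that calls for most probable number counts in the original medium without drug. Your strain destroys ampicillin and grows normally in it, so you are counting uninjured cells.

Choose plates with about 30 to 300 colonies. Divide each count by the volume plated in mL and by the dilution, expressed as a fraction. Compare log counts between media, treating each culture as one replicate, and report colony-forming units per mL.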